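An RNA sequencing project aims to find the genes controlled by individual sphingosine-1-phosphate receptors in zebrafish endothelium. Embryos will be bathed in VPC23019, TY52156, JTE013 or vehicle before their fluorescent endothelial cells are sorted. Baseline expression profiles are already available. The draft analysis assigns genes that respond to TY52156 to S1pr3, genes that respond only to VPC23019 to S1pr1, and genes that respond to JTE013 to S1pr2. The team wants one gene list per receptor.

Question 1. Why could these lists carry the wrong receptor names?

They assume that mammalian selectivity holds in fish. In zebrafish embryos, 100 µM TY52156 seems to act selectively on S1pr1, whereas 50 µM VPC23019 seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a. The analysis could therefore file S1pr1's genes under S1pr3 and other receptors' genes under S1pr1.

Question 2. What should be done before any libraries are made?

The team should find out which overexpression phenotypes each drug rescues. They inject separate batches of one-cell embryos with each zebrafish receptor's mRNA, titrated to give reproducible defects. Every batch is divided among the antagonists and vehicle from 5.5 to 24 hours post fertilization. A treatment counts as selective among those receptors only if it lowers the affected fraction for just one.

Question 3. Would an empty JTE013 list show that S1pr2 is unimportant?

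It would not, because even 50 µM JTE013 is unlikely to rescue S1pr2 overexpression, although other timings or readouts might reveal activity. All these drug profiles are provisional, so key genes need checking after receptor knockout.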